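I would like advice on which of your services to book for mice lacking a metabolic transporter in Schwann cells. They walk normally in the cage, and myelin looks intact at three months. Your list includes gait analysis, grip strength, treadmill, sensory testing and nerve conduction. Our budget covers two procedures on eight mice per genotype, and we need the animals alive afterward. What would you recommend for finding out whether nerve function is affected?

I would book nerve conduction and sensory testing, both of which the mice survive.

1. Do sensory testing first, blind to genotype. Ask for von Frey and Hargreaves tests after two days of habituation. These cover small fibers, which depend on Schwann cell support but are missed by conduction studies.

2. Follow with motor and sensory nerve conduction under isoflurane, and request repetitive stimulation when booking. A nerve short of fuel may conduct single impulses normally yet fail under sustained demand. After baseline velocity and amplitude, record trains at about 3, 10 and 50 Hz, then a longer train of 30 to 60 seconds at 20 Hz, following recovery for ten minutes. Keep limb temperature constant, since cooling slows conduction.

Slower conduction would suggest a myelin or nodal problem, while smaller responses suggest fewer functioning axons. Greater rundown or slower recovery would fit impaired metabolic support. Include trains recorded directly from the tail nerve, because rundown in muscle recordings can also arise at the neuromuscular junction.

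Swap sensory testing for treadmill endurance if your hypothesis is specifically motor. Gait and grip strength are the least likely to show anything at this stage.

Eight per genotype will detect only large effects, so use sex-matched littermates. If results are normal, keep the cohort for retesting at around twelve months, as these phenotypes often emerge with age.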